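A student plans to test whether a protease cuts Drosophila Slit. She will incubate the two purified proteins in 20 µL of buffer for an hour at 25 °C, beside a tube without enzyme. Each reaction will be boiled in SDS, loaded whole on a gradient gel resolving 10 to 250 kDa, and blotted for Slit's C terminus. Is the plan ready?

Cleavage will be judged from one piece of a secreted protein. That can mislead when pieces dissolve unequally, because one may be discarded with the insoluble material. In fly embryo lysates, Slit's C-terminal fragment is clear near 80 kDa in some labs, yet elsewhere is scarce until collagenase reveals it near 40 kDa. The reason is unknown, and anyone missing the band from embryos should check both sizes, the N-terminal fragment, the medium and the pellet.

Such a loss, however, requires a fraction that never reaches the gel. These tubes contain no tissue matrix, and nothing is spun out or poured away. The plan is ready. She should run both reactions as described and look for a smaller band that appears with the enzyme.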